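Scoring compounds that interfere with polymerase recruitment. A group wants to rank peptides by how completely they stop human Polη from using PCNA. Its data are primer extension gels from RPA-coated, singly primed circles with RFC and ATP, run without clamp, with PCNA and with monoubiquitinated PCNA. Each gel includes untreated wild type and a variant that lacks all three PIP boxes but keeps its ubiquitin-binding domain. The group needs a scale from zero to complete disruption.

The endpoint of the scale matters most. It is natural to equate complete disruption with the no-clamp signal, but Polη without PIP boxes falls below that signal with either clamp. Loading apparently obstructs the primer end, and ubiquitin binding cannot stimulate without a PIP box. A no-clamp endpoint would overstate disruption and make a sound control look defective.

For each enzyme and treatment, calculate R as the fraction of primers extended beyond a fixed length with clamp, divided by the matching fraction without clamp. Verify that the variant has normal basal activity and R below one for both clamps, and that untreated wild type has R above one. Then calculate, separately for each clamp:

Disruption (%) = 100 × (R of untreated wild type − R of treated wild type) ÷ (R of untreated wild type − R of variant).

Treat this as an operational scale, since a peptide that hinders RFC loading would also move R toward one. The underlying evidence is sparse and qualitative, so measure the variant endpoint in replicate under your own conditions.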